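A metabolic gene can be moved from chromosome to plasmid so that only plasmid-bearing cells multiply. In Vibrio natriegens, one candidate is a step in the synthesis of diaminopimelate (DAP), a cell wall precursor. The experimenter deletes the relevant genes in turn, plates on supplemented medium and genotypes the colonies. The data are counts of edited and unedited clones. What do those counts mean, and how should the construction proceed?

A mutant is counted only if it is both made and able to grow. For N treated cells, editing probability e and mutant survival probability s, the expected count is

M = N × e × s.

Survival requires DAP from one of three sources: a chromosomal enzyme, the medium or a plasmid-encoded enzyme. While any sufficient isozyme remains, s is high, so early successes reveal nothing about the supplement.

At the last deletion, the customary protocol relies wholly on the medium. That works in E. coli, but in V. natriegens s appears to be near zero, perhaps through poor import. Raising N or e then achieves nothing, and richer medium is unlikely to help. Only the plasmid remains as a source, so it must be present before the last chromosomal copy goes. The procedure follows from this.

1. List all isozymes and find the deletion that ends the activity. Asd has two, and aspartate kinase has at least four.
2. Ahead of that deletion, introduce a constitutively expressed complementing gene on the final plasmid or a curable helper. Its origin and temporary marker must be compatible with the editing plasmid.
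3. Keep the guide target and homology arms out of that copy, so that editing spares it.
4. Delete on ordinary salt-supplemented medium, selecting for both plasmids. Treat an empty-vector strain likewise, but with DAP.
5. Confirm loss of every chromosomal copy by PCR from outside the arms and sequencing. Complementation hides DAP dependence, making that screen useless.
6. Cure the editing plasmid, remove antibiotics and measure retention over a fermentation's worth of generations. Cure a helper only after its replacement is inside.

The low value of s is inferred from unsuccessful constructions in one background, and the remedy is standard practice not tested in that work. Step 4 provides the check: e should be similar in both strains, so recovery only with complementation implicates s.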